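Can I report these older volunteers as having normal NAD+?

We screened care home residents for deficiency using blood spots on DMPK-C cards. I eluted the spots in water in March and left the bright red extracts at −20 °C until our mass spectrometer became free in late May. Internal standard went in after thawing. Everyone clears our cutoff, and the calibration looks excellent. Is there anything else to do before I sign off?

Numbers like yours come from two opposing changes. NAD+ is lost while blood sits on untreated paper, but it can then double or more in a water extract, even in the freezer. That red colour shows that protein came off the card, probably including enzymes that generate NAD+. A deficient resident could therefore clear your cutoff, so don't sign off yet.

Good calibration only tells you what was in the vial at injection. Adding solvent now won't reverse anything, and the gain is too inconsistent for a blanket correction.

Re-extract spare spots if you have validated their storage. Otherwise, resample onto guanidinium-coated DMPK-B cards, which prevent the gain, and keep them cold briefly until extraction. Put the labelled standard in the elution water, then either run straight away or add 200 µL of acetonitrile per 100 µL before freezing.

Nobody has established how large the effect is in deficient people. Include some low samples when you compare stored with initial values, test cards and extracts separately, and reject changes beyond 15% either way.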